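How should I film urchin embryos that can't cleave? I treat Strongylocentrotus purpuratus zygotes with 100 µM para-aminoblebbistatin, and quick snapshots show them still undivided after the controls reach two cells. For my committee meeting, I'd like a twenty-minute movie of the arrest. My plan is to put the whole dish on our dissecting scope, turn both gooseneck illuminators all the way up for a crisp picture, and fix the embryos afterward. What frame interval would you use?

**Best answer:** Change the lighting before you choose an interval, or you may film them dividing. Although this drug is called photostable, 5–7 minutes of intense white fiber-optic light can lift the block with no washout. Furrows form promptly and can go to completion, which would also spoil your fixed sample.

Leave the main dish under foil at 10–15°C. Take 200–300 µL for the movie, use dim transmitted light, and shutter the lamp between frames. One frame a minute is a reasonable first try. Discard that drop afterward, and fix embryos from the covered dish in a dim room.

No safe light dose has been established, so compare your last frame with a fresh drop from under the foil. If the filmed embryos have deeper furrows, reduce the exposure. Some elongation or a shallow waist is normal even during arrest. Watch the temperature too, because light appears to inactivate the drug, but heat may contribute.

For a second movie showing recovery, put a spare drop under those goosenecks at full power.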